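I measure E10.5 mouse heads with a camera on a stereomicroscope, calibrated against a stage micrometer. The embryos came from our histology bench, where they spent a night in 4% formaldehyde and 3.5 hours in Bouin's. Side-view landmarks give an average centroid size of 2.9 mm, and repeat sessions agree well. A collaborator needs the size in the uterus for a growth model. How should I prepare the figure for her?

Sending 2.9 mm would probably understate living size by about a quarter, and a routine 10–20% allowance would still fall short. Bouin's shrinks the tissue itself, so a microscope inherits the same bias as a CT scanner.

Divide by the fraction retained: 2.9 / 0.735 gives about 3.9 mm. Take no cube root, because centroid size is already linear. Send her the measurement, the divisor and the rounded estimate together.

Support for this divisor is limited and varies among labs. Test it by photographing your next litter submerged, identically posed, before and after fixation.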